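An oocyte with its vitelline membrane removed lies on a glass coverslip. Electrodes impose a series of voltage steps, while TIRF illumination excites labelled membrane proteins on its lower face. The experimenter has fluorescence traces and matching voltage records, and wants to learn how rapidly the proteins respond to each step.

Current reaches that face through a saline gap of height h and resistivity ρ. Resistance scales as ρ/h, and capacitance as Ca², for specific capacitance C and contact radius a. Charging therefore takes roughly ρCa²/(6h), potentially 10 ms on bare glass.

Thus h must grow while remaining below TIRF's 100 nm depth. Albumin is too thin. Instead, form a hydrated, conducting cushion with 750 kDa polyethylenimine, despite its charge: apply about 8.6 mg/mL in saline for 30 minutes, then rinse. Its thickness is uncertain, so verify charging speed with di-8-ANEPPS.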